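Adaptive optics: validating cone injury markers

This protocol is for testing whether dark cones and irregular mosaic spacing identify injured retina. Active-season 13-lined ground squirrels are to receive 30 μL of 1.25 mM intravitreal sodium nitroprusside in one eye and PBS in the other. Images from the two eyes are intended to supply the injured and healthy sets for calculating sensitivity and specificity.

Classify every imaged location by change from its own baseline, whichever injection the eye received.

1. Acquire adaptive optics and OCT images bilaterally before dosing. Approximately half of PBS fellow eyes also become damaged, by an undetermined route.
2. Revisit several registered sites per eye from day 14, because loss is patchy. Define injury by OCT thinning, since calling every PBS eye healthy would count real detections as false positives.
3. Randomize separate animals to vehicle only, so that some retinas have no nitroprusside exposure. Use these as the healthy set.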